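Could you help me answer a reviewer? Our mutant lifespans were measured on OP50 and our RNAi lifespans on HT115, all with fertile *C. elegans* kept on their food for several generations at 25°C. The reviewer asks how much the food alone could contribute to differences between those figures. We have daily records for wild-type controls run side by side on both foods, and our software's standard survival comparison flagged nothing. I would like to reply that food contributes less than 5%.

That claim needs a confidence interval. Your software probably ran a logrank test, whose p-value puts no ceiling on a lifespan difference. Under your conditions, food mostly shifts deaths in the first ten days or so of adulthood. Later convergence can leave logrank nonsignificant even when means differ by roughly three times your proposed limit.

1. Estimate the Kaplan-Meier mean on each food and calculate the difference with its 95% confidence interval, accounting for trial. Write "less than 5%" only if the whole interval lies within ±5% of the OP50 mean. Give the ages at 75% mortality too.

2. Run the early-weighted generalized Wilcoxon test, `survdiff(Surv(day, dead) ~ food + strata(trial), data = controls, rho = 1)`. Present it as post hoc, next to the logrank result.

3. Graph −ln(1 − deaths/number at risk) by day on a log scale, looking for early separation that repeats between trials.

4. Confirm any difference in a new trial with Wilcoxon declared primary beforehand.

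Meanwhile, compare each mutant or knockdown only with controls on its own food.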